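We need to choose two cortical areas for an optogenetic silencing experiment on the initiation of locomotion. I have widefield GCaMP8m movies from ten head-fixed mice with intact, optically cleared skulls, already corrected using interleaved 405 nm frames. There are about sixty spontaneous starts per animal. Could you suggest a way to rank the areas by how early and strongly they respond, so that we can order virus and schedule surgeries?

The standard route is to rank onset-aligned traces by latency and peak height, but here that could rank blood vessels as much as neurons. Beneath a cleared skull, the start of running can cause a rapid brightening and lingering decline even with plain GFP. This can rival calcium signals in size, and a 405 nm correction is no guarantee against it.

Before choosing targets, record GFP-only mice matched for expression pattern, skull preparation and microscope. Select starts of comparable speed and send both datasets through one pipeline. For every area, subtract the mean GFP time course from the mean GCaMP time course. Obtain intervals by drawing mice with replacement, then starts within mice. Rank only areas that clearly exceed the control, and treat close ranks as ties, since the groups differ in brightness and background. Confirm your two favorites with electrophysiology or two-photon imaging of cell bodies.

If you can repeat the mapping under glass, expect much less fast artifact but continued slow dimming. Support for this is limited, so verify it in GFP animals.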